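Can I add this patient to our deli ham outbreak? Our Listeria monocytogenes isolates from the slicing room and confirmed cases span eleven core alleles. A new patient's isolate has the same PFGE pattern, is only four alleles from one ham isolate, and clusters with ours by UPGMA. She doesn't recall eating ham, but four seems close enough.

Such matches can arise when one lineage settles in several unconnected factories, leaving outsiders nearer to some outbreak isolates than those are to fellow members. Cutoffs can then admit them, as can UPGMA, which assumes equal evolutionary rates.

Make an outgroup-rooted neighbor-joining tree from assembly-based calls, alone or combined with assembly-free calls. Count her provisionally only if her isolate falls inside the clade of ham isolates and linked cases. This approach has had limited testing, so confirm with whole-genome MLST or SNPs even at four alleles, and revisit her exposures.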